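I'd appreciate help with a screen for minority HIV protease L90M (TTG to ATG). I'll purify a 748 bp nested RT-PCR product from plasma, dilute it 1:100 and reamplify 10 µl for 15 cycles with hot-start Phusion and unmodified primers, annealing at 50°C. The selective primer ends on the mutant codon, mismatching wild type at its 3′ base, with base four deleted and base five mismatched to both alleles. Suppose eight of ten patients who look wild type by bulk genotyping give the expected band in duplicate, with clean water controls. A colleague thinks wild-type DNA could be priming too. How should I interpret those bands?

Your water controls test for contamination, but they cannot show what the primer does on wild-type DNA, and duplicates would reproduce any systematic mispriming. The question is whether that terminal mismatch really blocks extension.

With Phusion, it probably won't. Its 3′ to 5′ proofreading exonuclease removes mismatched terminal bases, and your unmodified primer has no protection. Once the discriminating base is removed, the enzyme can extend on wild type. The deletion and mismatch at positions four and five destabilise the end on both alleles, encouraging further trimming, while annealing at 50°C helps the remaining primer stay bound. Hot start only prevents activity before cycling.

Very little leakage is needed. Even after dilution, you are probably adding roughly a nanogram of amplicon, around a billion copies. Fifteen cycles can amplify up to about 30,000-fold, so priming on well under 1% of wild-type molecules could give a visible band of the correct size. Proofreading could easily exceed that.

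Your colleague is therefore probably right, and these bands are not evidence that eight patients carry minority L90M. Some may, but this assay cannot identify them, and the two negatives could simply reflect lower input or primer-site polymorphisms. Repeat the selective step with a non-proofreading hot-start Taq, or validate a primer with 3′ phosphorothioate protection. Run cloned wild type through the same nested PCR at matched input, alongside 0.1%, 1% and 10% mutant mixtures, and call only signals clearly above the wild-type background. Finding ATG in a band would not confirm the mutation, because the primer can supply that base.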